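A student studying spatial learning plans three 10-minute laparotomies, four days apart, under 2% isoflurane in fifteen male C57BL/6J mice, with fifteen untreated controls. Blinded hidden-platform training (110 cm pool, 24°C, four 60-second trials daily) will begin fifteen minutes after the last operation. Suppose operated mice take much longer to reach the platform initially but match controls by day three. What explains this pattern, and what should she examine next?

Escape latency reflects learning only if both groups are equally able to swim and search. Here, controls start warm and uninjured, while operated mice start fifteen minutes after anaesthesia with a fresh abdominal wound. Swimming strains that wound, and although isoflurane clears quickly, coordination and alertness can lag behind waking. A mouse swimming a third slower takes 50% longer over an identical route, so plausible physical impairment could produce a large gap.

The shared water temperature does not cancel either. Anaesthesia and laparotomy promote heat loss, so operated mice are likely to enter the 24°C pool cooler and regulate temperature less well. Slower animals then stay in longer and chill further.

These effects fade over hours to a few days, matching the proposed recovery. Training day is thus confounded with time since surgery. Convergence may also partly reflect controls approaching their minimum latency, so it does not establish equal memory.

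The likeliest explanation is a temporary performance deficit from pain, residual anaesthesia and cooling, and the pattern cannot establish impaired spatial learning. She should examine swim speed, path efficiency, floating, wall-hugging, body temperature and visible-platform performance. A gap on the very first trial, before any mouse knows the platform's location, would point strongly to a cause other than memory. Mice with fresh incisions should not be swimming, so she should provide analgesia and warming, delay training until wounds have healed and movement is normal, and add an anaesthesia-only group and a probe trial before pursuing hippocampal mechanisms.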